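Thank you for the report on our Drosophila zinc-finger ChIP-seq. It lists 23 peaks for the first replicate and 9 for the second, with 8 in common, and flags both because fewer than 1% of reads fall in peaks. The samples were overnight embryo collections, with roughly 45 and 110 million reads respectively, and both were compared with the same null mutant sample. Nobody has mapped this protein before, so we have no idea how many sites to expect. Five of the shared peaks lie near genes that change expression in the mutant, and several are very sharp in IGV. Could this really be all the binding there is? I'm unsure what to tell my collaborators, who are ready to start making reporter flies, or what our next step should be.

Yes, a protein can bind this few sites, but treat your list as a minimum. The 1% flag means little here, since a few dozen peaks can hardly hold that many reads. I'd tell your collaborators that you have eight good candidates and need a few days before they commit.

The deeper replicate giving fewer peaks needs explaining. It may simply be a weaker IP, but check the null's depth too. MACS2 by default scales the larger library down to the smaller, so a shallow control limits both lists. If the ChIP is roughly ten or more times deeper, using every read can even lose sites. In that case, call five random subsets near the null's depth and see whether more peaks consistently appear. To test completeness, recall them at p of 0.001 with --scale-to large, keeping peaks that pass pairwise irreproducible discovery rate (IDR) analysis at 0.01.

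Compare depth-normalized signal at all 24 sites. If the 15 unique to replicate one are also enriched in replicate two, peak calling is the likely limit, so call against input or sequence the null further. If they are flat and the shared peaks are weaker too, repeat the IP.

Check that the shared peaks are absent in the null, and look for a common motif. Maternal protein or heterozygous siblings in the null collection could hide real sites.

Next, run ChIP-qPCR on fresh wild-type and null embryos, with two negative regions. Use a two- to four-hour collection at peak expression, since overnight collections dilute stage-specific binding. Your collaborators can design constructs for the five sites near responsive genes now, including motif-mutant versions if possible, and inject those that validate.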